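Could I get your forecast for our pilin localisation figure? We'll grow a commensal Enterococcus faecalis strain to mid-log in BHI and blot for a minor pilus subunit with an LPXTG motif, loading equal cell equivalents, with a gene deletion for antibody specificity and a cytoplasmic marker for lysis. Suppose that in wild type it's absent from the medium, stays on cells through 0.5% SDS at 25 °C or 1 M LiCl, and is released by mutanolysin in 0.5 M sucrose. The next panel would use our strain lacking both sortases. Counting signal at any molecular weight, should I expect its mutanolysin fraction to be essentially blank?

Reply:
Your wild-type pattern fits covalent attachment to peptidoglycan, so the forecast depends on where the subunit goes when nothing attaches it. Rescue by another enzyme seems unlikely. E. faecalis normally has one housekeeping sortase and one pilus sortase, and although an isolate can carry extras on mobile elements, losing both should abolish polymerisation and anchoring. Nor would I expect the protein to vanish. Its expression and Sec export do not require sortase, and degradation would have to be nearly complete to erase it from growing cells.

An uncleaved LPXTG protein still has its hydrophobic segment and positively charged tail. Much of your subunit should therefore remain tethered in the membrane, with its folded domains projecting into the wall. Some may be clipped by proteases and then escape into the medium or stay trapped beneath the peptidoglycan. Resistance to SDS and LiCl in wild type tells you about the assembled product, so it cannot predict how this stranded precursor will fractionate.

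That makes the contents of a mutanolysin fraction decisive. It includes everything that fails to pellet with the protoplasts once the wall is digested: anchored proteins, but also trapped proteins, material clipped during incubation, and small membrane fragments or vesicles. Sucrose limits bursting without preventing shedding. Your cytoplasmic marker could consequently look clean while membrane-derived pilin is readily detectable, and the deletion control would simply confirm that the band is pilin. Subunit formerly spread along a ladder will also be concentrated near one position, making modest carryover conspicuous.

So no, I would not expect a blank lane. I am fairly confident you will lose the high molecular weight ladder but retain a band around monomer size, possibly with smaller fragments, though its intensity is much harder to predict. Build the panel around loss of polymers, and run the matching protoplast pellet alongside to show where the precursor accumulates. Residual monomer in the digest would not by itself demonstrate anchoring without sortase.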